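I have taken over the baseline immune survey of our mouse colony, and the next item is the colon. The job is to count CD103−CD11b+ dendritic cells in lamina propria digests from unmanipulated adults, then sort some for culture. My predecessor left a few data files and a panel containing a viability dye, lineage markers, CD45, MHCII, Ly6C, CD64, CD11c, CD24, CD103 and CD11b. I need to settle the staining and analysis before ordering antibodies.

The weak point is trusting CD64 to remove every macrophage. The colon has atypical ones that are negative for it and positive for all my DC selection markers. Buying F4/80 or CX3CR1 would not help, since they lack those too, as well as CD88. CD14 would catch them, but it would take a real DC subset with them. About 30% of my final gate is likely to be this CD14+ mixture, so the essential order is CD14 plus CD26, each on its own colour. I will also get CD88 for its brighter staining of ordinary macrophages and transitioning monocytes.

At dissection I will keep the segment constant, because the distal colon is rich in both CD14+ populations and the macrophages are also common proximally.

At the cytometer I will begin with live, lineage-negative CD45+MHCII+ cells and discard those with Ly6C, CD64 or CD88. Next I will take CD11c+CD24+ cells, and from them the CD103−CD11b+ cells. The deciding plot is CD14 against CD26. Staining controls will fix its boundaries, with CD103+ DCs showing me where CD14−CD26+ lies and conventional macrophages showing me CD14+CD26−.

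I will call the CD14−CD26+ cells conventional DCs and the double positives colon-specific DCs, and sort them into separate tubes. The CD14+CD26− cells are the macrophages. Each animal's DC number will be its parent count multiplied by its measured share of the two CD26+ populations, with no blanket 30% deduction.

I cannot recover that share from the old files. I will label those counts "CD64−CD103−CD11b+ mononuclear phagocytes" and note that they probably exceed the DC numbers.

Only one laboratory's steady-state data support these identities, so I want my own confirmation. I will look for dendritic, weakly phagocytic DCs and vacuolated, zymosan-ingesting macrophages. If I can get FLT3L-deficient mice, the DCs should fall by at least half while the macrophages largely remain.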